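Is a bacterium that makes no surface sugar chain a blank slate for making someone else's? E. coli K-12 looks like one, and is used to attach foreign sugars to vaccine proteins. Yet remnants of its own sugar pathway can leave most of the protein bare, possibly by competing for precursors.

The general difficulty is that a stock chosen for one property brings the rest of its genome along, and the experiment gets the blame for whatever that does.

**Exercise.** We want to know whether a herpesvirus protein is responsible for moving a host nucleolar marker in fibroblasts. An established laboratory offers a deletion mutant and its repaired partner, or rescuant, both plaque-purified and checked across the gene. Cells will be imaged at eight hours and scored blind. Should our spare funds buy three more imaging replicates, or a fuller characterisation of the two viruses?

**Solution.** The check across the gene resembles K-12's missing sugar: it is one known property, taken as assurance about everything else. The unread viral DNA corresponds to the leftover pathway. A variant there could move the marker or hold it still, giving the protein a false role or concealing a real one. Extra replicates would only measure that error more precisely. Unlike K-12, however, these viruses offer no known block of genes to remove, so we have to search.

Choose characterisation, specifically whole-genome sequencing of the stocks that will go onto the cells. Even a reputable pair can be correct at the target and differ by a dozen or more protein-altering mutations elsewhere. Align both to one reference, confirm the deletion's boundaries, and list unshared variants. Attribute any difference in the marker's movement to the deletion if nothing else separates the two viruses. Otherwise, rebuild the pair from one clone and sequence again.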